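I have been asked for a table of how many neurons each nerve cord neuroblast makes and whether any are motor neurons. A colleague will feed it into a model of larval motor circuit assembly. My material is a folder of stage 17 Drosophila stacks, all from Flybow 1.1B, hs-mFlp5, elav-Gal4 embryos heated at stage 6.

I could simply count colored cells, but that assumes each clone is a whole lineage and every lineage had a fair chance of appearing. Both assumptions need the switch to happen in the neuroectoderm. It seems instead to follow delamination, and often the first division.

That could corrupt the motor neuron column. NB1-1 may never show its first-born aCC, and NB4-2 will rarely show RP2. The model would lose real motor neurons. It could also lose entire rows, because a stage 6 shock poorly samples late neuroblasts, roughly a fifth of the lineages.

I will keep these stacks for early lineages and request a separate cohort shocked at stage 11, about 6–7 hours after laying at 25°C. I will identify clusters by position and surviving axon paths, then list absent cells against dye-labeled references. Since the switch timing is only inferred, I will also tally identities by cohort.

My counts go in as minimums, and unseen lineages go in as unknown. Wherever the model needs exact totals, we need DiI labeling of single neuroectodermal cells.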